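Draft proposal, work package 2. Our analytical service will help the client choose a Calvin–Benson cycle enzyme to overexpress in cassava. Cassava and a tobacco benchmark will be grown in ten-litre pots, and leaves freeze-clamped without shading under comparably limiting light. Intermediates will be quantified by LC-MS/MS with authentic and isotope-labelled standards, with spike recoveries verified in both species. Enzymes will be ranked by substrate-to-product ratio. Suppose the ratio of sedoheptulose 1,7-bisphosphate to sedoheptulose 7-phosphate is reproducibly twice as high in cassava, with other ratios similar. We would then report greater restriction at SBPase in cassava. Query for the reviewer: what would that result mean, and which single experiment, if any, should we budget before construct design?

A substrate-to-product ratio is useful because material tends to accumulate ahead of a slow step. Here, more sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P) would fit a restriction at SBPase. That reasoning assumes, however, that the molecules measured are the ones the enzyme actually encounters.

Several ordinary worries are already covered. Freeze-clamping without shading protects pools that turn over in seconds, while labelled standards and spike recoveries address losses and ion suppression. Pots could restrict cassava's storage roots, but the resulting feedback would probably disturb other ratios too. Limiting light affects SBPase activation, although matching the limitation makes the comparison reasonable.

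What the standards cannot tell us is where a compound was in the leaf. An extract merges photosynthesising chloroplasts with cytosol, vacuoles, veins and, in cassava, latex-bearing cells. If half of cassava's SBP sat outside the working cycle, the ratio would double with no difference at SBPase. An inactive S7P pool in tobacco could do the same. Either would be perfectly reproducible and could leave the other ratios alone, so this risk matters when comparing species.

We can separate these pools by supplying carbon-13 dioxide. Working intermediates become labelled within minutes, whereas inactive material remains unlabelled. Multiplying each total by its actively labelling fraction then estimates the pool we wanted. An enzyme assay would not reveal this distinction, and transforming cassava would be a slow, costly way to discover it.

Report the result as a whole-leaf difference, with SBPase restriction plausible but unproven. Budget one carbon-13 dioxide labelling time course in both species, lasting about an hour under the same light, and recalculate the ratio from the active SBP and S7P pools before designing constructs. Inactive pools are a credible risk, though I cannot say they are present. A surviving difference would support SBPase as a candidate without guaranteeing faster photosynthesis.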